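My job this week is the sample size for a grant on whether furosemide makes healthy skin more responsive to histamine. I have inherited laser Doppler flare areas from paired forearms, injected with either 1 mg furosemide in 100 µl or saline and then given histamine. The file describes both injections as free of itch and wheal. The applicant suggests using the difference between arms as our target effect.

An injection can produce flare with neither itch nor wheal: roughly 3 cm² for this saline volume, plus 3–4 cm² for this furosemide dose. Using the suggested difference, I might power the grant to detect the injection itself. Published results are mixed, so I will check with a pilot imaging both injections with and without histamine. For each person I will compute (drug − saline with histamine) − (drug − saline without), remembering that areas may not add neatly. That contrast's variability, and the smallest worthwhile effect, will determine recruitment.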